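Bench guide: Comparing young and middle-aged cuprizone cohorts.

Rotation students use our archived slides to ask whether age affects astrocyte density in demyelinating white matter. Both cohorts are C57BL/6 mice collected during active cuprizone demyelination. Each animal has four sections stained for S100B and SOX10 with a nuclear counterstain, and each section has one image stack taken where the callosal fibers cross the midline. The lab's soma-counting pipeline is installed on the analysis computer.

Use the existing S100B slides and run the usual pipeline. A different marker would be preferable for lateral callosal fields, where S100B may overlook around one astrocyte in three. These stacks were taken at the midline of demyelinating animals, where very few GFAP-positive cells lack it.

1. Hide the age labels and center an identical counting frame on each stack. This keeps expectations and field placement from influencing the comparison.
2. Detect S100B-filled cell bodies that contain a nucleus. Requiring a nucleus keeps fragments and autofluorescent granules from being scored as separate cells.
3. Reject SOX10-positive cells, because S100B also stains some members of the oligodendrocyte lineage.
4. Hand-count a coded subset from each cohort, since background can differ with age. Correct the settings if the pipeline splits, merges or skips labeled cells.
5. Sum each animal's counts and divide by its total imaged volume, because the mouse is the experimental unit.
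6. Compare the ages and describe the result as S100B-positive astrocyte density at the callosal midline. This wording keeps the conclusion within what was measured.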